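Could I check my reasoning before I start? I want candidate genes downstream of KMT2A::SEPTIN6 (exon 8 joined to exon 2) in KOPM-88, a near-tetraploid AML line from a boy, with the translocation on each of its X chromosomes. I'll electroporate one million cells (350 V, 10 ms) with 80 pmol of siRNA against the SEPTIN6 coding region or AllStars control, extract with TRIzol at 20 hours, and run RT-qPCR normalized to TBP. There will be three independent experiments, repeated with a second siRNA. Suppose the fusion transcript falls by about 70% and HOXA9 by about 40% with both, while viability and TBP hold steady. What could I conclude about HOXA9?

An siRNA acts on any transcript carrying its target sequence, and a fusion joined at SEPTIN6 exon 2 retains nearly all of the SEPTIN6 coding region. Ordinarily, then, I'd wonder whether losing normal SEPTIN6 explained the effect. But that needs an intact copy of the gene. SEPTIN6 is X-linked, these cells came from a boy, and every X carries the translocation, so there is no normal allele to silence. Your knockdown is effectively specific for the fusion.

Two different siRNAs giving the same result make a sequence-dependent off-target effect unlikely. AllStars accounts for the electroporation, and steady viability and TBP argue against dying cells or a shifting reference.

So a reproducible 40% fall would let you conclude that HOXA9 expression in KOPM-88 depends at least partly on KMT2A::SEPTIN6, and it belongs on your list of downstream candidates. A partial drop is reasonable with 30% of the transcript left and only 20 hours for existing protein to decay. Whether the fusion acts directly at HOXA9 is a separate question for a binding experiment.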